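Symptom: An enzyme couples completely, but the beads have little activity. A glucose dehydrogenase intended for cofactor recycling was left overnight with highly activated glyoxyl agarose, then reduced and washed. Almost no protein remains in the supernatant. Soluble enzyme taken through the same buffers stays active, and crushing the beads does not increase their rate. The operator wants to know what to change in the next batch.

The likely cause is distortion from too many bonds per enzyme molecule, and the remedy is gentler coupling.

Before lowering the aldehyde content, check what the beads are made of. On lignin, and possibly other hydrophobic supports, that change can sharply reduce activity, probably because the enzyme meets more bare backbone. Those supports call for dense functionalization or a hydrophilic coating. These beads are agarose, which is hydrophilic and adsorbs very little protein by itself, so the ordinary fix applies.

1. Prepare beads at two lower aldehyde densities, keeping the present density as a reference.
2. Offer each the same load, such as 5 mg protein per gram, for the same time. Reduce and wash as before.
3. Assay the solids, and divide bound specific activity by free specific activity to obtain recovery.
4. Keep the batch with the most activity per gram, provided that it survives repeated use, since fewer bonds may give less stabilization.

If recovery is still poor, shorten the coupling time. There is no need to coat the agarose.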